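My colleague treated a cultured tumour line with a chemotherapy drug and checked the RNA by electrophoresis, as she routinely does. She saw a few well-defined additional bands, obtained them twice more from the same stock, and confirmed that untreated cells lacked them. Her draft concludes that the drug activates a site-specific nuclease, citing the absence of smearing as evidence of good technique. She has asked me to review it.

Chemotherapy ordinarily breaks the rRNA of clean cells into a smear, so its absence offers no reassurance. Mycoplasma can shift that response towards well-defined bands, even when untreated RNA looks normal, and all three runs would inherit an infected stock. She should set the nuclease claim aside and test the cultures she used by PCR. If they are positive, she should redo the experiment in cells confirmed free of infection, where a smear would implicate the contaminant. Sharp bands can be genuine, but she should pursue cleavage only if clean cells retain them.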